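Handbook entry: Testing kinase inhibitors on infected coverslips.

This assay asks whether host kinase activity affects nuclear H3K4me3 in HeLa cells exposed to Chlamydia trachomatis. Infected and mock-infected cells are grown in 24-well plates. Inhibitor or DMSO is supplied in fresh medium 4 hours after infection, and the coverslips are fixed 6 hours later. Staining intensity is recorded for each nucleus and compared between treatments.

Replacing the medium is standard, but doing so around 24 hours can weaken the hypermethylation seen at 48 hours. This assay ends at 10 hours, before that phenotype develops, so replace the medium as usual.

1. Prepare inhibitor and vehicle in one batch of warm medium with equal DMSO, so that only the inhibitor differs.
2. Exchange equal volumes in all wells at 4 hours, so that handling is matched.
3. Fix at 10 hours and compare inhibitor with vehicle, which controls for both the solvent and the exchange.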